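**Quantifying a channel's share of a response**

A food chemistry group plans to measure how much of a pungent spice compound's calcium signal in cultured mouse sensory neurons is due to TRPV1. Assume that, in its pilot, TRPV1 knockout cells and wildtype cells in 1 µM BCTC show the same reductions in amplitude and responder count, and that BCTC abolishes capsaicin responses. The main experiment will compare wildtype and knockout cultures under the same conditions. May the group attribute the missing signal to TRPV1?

It may. Such subtraction misleads when deleting one channel also removes responses carried by another. That happens with the nitric oxide donor SNAP in unsensitized mouse sensory cultures, where TRPV1 knockouts lose almost all the slow TRPA1 responses that a TRPV1 antagonist largely preserves. Experience differs among laboratories using other agonists, which is why each compound deserves its own comparison of deletion with acute blockade.

Here the pilot supplies that comparison. The block is complete, and it matches deletion in both the number and the size of responses. There is no additional knockout deficit to explain, so the ordinary procedure applies.

1. Prepare wildtype and knockout cultures in parallel, keeping the pilot's growth factors, culture age and compound concentration.

2. Record a baseline, apply the compound for a fixed period, and finish with high potassium to identify viable neurons. Include vehicle runs to measure background.

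3. Apply one response threshold, chosen in advance, to both genotypes. For each animal, calculate the fraction of viable neurons responding and their mean amplitude.

4. Correct the responding fractions for background, then calculate the proportional loss as (wildtype − knockout) / wildtype. A knockout fraction one quarter of the wildtype value, for example, would mean that three quarters of the responders need TRPV1 to reach threshold.

5. Compare amplitudes too, since neurons that still respond may have lost part of their signal. Calculate confidence intervals with animals as the independent units.

There is no need to sensitize the knockout cells or to repeat the antagonist arm in every session. The group should run its planned comparison and assign the lost portion of the response to TRPV1.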